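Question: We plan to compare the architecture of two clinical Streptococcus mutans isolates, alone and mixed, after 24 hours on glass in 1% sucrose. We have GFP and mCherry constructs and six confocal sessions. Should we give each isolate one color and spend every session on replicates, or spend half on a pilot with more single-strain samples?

Best answer: With one color each, identity and marker always travel together. Anything a marker does to its carrier then gets credited to the carrier. If your red construct causes clumping, you'll describe a natural clumper, and may miss a real difference between the isolates.

This can happen. An mCherry construct can make one clinical S. mutans isolate aggregate while leaving another unchanged, though the evidence is thin and the cause unknown. Matching growth and biomass won't exclude it.

Run the pilot, building each isolate with both reporters. Grow all four strains separately beside the unlabeled parents in three independent experiments, with a common, spectrally separate counterstain, and take five stacks per sample. Reject any strain whose coverage, aggregate size or thickness consistently departs from its parent's beyond replicate variation, and choose your pair from the rest.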